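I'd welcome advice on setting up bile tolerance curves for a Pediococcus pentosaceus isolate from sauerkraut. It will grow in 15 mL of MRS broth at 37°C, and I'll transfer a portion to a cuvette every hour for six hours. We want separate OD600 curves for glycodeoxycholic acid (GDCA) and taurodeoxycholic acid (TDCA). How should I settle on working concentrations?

Start from the fact that each mixture has to survive six hours of transfers. Dissolving a compound successfully tells you only about the first minutes. If the liquid later congeals, what reaches the cuvette needn't resemble what stays behind.

I would watch your GDCA tubes most closely. Should they thicken, the isolate could appear either more or less tolerant than it is, and you might report a false difference between the two compounds.

My reason comes from lactobacillus assays in Gifu anaerobic medium, which can slowly become solid with 0.1% GDCA. There, 0.05% allows six hours of readings, and TDCA is usable at 0.1% even though both are deoxycholate conjugates. That is one report with no established cause, so it may not apply to MRS or Pediococcus.

Take 0.05% GDCA and 0.1% TDCA as starting points. Incubate each for the whole period, both sterile and inoculated, and try tilting and pipetting them at every planned reading. Adopt those doses if the tubes keep flowing. Otherwise, step the offending dose down and retest before collecting curves.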